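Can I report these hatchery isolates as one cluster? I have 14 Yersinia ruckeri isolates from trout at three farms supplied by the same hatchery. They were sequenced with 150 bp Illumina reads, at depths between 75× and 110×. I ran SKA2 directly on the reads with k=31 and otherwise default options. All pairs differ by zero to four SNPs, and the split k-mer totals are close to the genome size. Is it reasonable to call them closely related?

Taking default SKA2 distances at face value can mislead when reads are shallow, below about 30×. Real k-mers then often fail the minimum count of 5, which hides SNPs and tightens clusters. In that situation, you would choose a lower count with `ska cov` and rebuild.

Your shallowest isolate is at 75×, however, so that concern does not apply. Its k-mer coverage before quality filtering is up to 75 × (150−31+1)/150, or 60. Ordinary quality losses will leave true counts far above five, and your split k-mer totals agree with that. Keep the defaults and use the distances you have.

Yes, report the isolates as one closely related cluster, with pairwise distances of zero to four SNPs. Give the software version, k, minimum count and depth range. The normal limits of split k-mers still apply: they can miss variants in repeats or, at your k, within 15 bases of another variant. The result is consistent with a shared hatchery source, although you will need stock movement records to argue for the route of spread.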